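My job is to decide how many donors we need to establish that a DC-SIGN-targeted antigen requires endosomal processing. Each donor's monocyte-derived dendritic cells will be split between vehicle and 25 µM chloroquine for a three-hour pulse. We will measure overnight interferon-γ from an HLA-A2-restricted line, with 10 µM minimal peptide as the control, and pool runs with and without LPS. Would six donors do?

Donor variation is the obvious concern, but splitting each preparation already removes baseline differences from the comparison.

What bothers me is that the control is driven so much harder than the test. Push a system to its maximum and a weakened component may no longer limit it. Prostate cancer cells on an androgen blocker form stress granules late when the receptor is knocked down, yet harsh stress erases the delay, probably by overriding the receptor's contribution.

Our peptide dose could be that harsh stress, probably saturating T cells even when HLA-A2 is depleted. Processed antigen would still suffer, and I would call the difference a processing block. More donors would only make me surer of an ambiguous result.

There is some evidence that chloroquine, at our dose and duration, does lower surface HLA-A2 while peptide responses look normal. How much inhibition that explains is unknown. Before fixing the number, I will budget cells from every donor for matched HLA-A2 staining, expressed as a background-subtracted drug-to-vehicle ratio, and for peptide diluted to give an antigen-sized response. If HLA-A2 drops, I will report drug sensitivity only.

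For the route, I will pilot 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor, with the same staining and a viability check. Pooling must go, since LPS given with antigen can bring in proteasome dependence. I will calculate donor numbers from the pilot's paired differences, separately for each activation state.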